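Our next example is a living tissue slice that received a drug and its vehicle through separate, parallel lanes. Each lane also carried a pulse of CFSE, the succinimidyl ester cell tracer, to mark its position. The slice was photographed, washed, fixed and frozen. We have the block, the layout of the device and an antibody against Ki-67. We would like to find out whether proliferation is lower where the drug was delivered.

A hasty analysis would call everything between the green bands untreated, and could then underestimate the drug's effect. A drug can travel beyond its marker, so our comparison must be with the vehicle lanes.

Can we trust the bands themselves after staining? Think about what holds the label there. When live tissue is marked with Hoechst or SYTOX Green, the dye is bound noncovalently and can spread to all nuclei as the sections are wetted. With those dyes, you record the pattern dry and align the staining afterward. Here the marker is CFSE, which attaches covalently to cellular proteins, and those proteins have been fixed in place. Buffer will not redistribute it. We can use the ordinary workflow, with no separate dry image.

First, cut serial cryosections across the lanes at a right angle. Second, rehydrate, permeabilize and block them, then stain for Ki-67 with a secondary antibody well separated from green, such as a far-red one. Third, add DAPI, mount, and image the whole section in all three channels in one sitting.

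Fourth, find the delivery surface and mark the center of each CFSE band. Keep the Ki-67 channel hidden while you do so, because the response must not influence where you measure. Confirm that the bands agree with the device layout and the photograph of the intact slice.

Fifth, place a strip on each center, keeping width and depth constant. For every strip, divide the Ki-67-positive area by the tissue area. Finally, compare those fractions between drug and vehicle lanes.

To be sure the vehicle lanes are far enough away, give the highest dose through a single lane in another slice and measure the reach of the response. If your spacing comfortably exceeds that reach, consistently lower fractions in the drug lanes support a local fall in proliferation.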